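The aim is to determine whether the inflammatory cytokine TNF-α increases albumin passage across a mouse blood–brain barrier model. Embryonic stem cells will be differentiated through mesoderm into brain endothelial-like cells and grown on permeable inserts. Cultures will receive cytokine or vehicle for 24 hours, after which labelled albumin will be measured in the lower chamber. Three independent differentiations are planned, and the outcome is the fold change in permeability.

Treatment will begin only after resistance has stabilized, provisionally on day 7 after seeding, with exposure and transport completed within days 5–10. Dosing at 48 hours, as in many human stem-cell protocols, would leave the vehicle group leaky and could mask cytokine damage.

Inserts will be coated with collagen IV (80 µg/mL) and fibronectin (20 µg/mL), which support about twice the resistance of laminin-511. Cells seeded at 1 × 10⁶/cm² will be fed daily with 10 µM retinoic acid maintained. TEER, defined as (resistance − blank) × area, will be recorded at each feed, and low early values will not disqualify a batch.

Inserts reaching 300 Ω·cm² before treatment will be randomized, and none will be excluded for a subsequent fall. Papp will be albumin flux divided by area and donor concentration, corrected by 1/Pe = 1/Papp − 1/Pblank. Treated-to-vehicle Pe ratios will be calculated within each differentiation.

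The window derives from a single line and the threshold from antibody assays, so a pilot will check both the plateau and baseline albumin leakage.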